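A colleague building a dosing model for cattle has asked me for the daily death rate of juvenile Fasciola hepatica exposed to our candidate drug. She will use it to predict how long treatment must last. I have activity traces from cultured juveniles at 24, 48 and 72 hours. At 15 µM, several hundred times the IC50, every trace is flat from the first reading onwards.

I cannot get a death rate from these traces. Juveniles can stay completely paralysed but alive for days, even at around a thousand times the motility IC50. Treating flat traces as deaths could make her model recommend far too short a treatment.

I will tell her that the drug abolishes movement and that survival is not determined. Then I will stain parallel wells at each time with fluorescein diacetate and propidium iodide, alongside live and killed controls. She can model survival from 100 × green-only juveniles / juveniles examined.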